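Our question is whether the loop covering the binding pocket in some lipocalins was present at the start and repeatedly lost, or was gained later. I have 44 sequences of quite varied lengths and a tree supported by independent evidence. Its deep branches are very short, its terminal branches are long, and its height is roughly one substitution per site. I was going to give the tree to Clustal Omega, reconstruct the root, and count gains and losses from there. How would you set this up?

Handing the aligner your best tree is the natural move, but in families like yours it can make Clustal Omega's root reconstruction worse, even when the tree is right. PAGAN shares this unexplained weakness. Every gain or loss you count depends on that root, and spurious ancestral residues could make a late insertion look like an ancient loop.

I would start from MAFFT L-INS-i (`--localpair --maxiterate 1000`), which tends to do better at the deepest nodes. Then align independently with PRANK, and do give it your tree, because PRANK benefits at all depths. Trim neither alignment. Infer marginal ancestors from both on your trusted tree, treating indels by likelihood.

Next, inspect the loop. Look for similar segments staggered into separate columns, since reconstruction seems to tolerate this less well than excessive merging. Be wary of a root much longer than modern lipocalins. Count events under each alignment, and call the loop's origin unresolved if they conflict.

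These preferences come from idealized simulations, so test a borderline conclusion by simulating known indel histories on your tree.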